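An isolation method that recovers some members of a mixture better than others rewrites the mixture's composition.

In urine analysis, one cleanup sorbent can lose certain acidic compounds almost entirely, possibly because the solvent cannot dislodge them. Another recovers these but loses some polar neutral compounds. The same urine yields two different profiles.

In cell isolation, early and late enzyme digests of young rhesus placenta release different populations. The late ones can hold more and purer epithelial cells, perhaps because overlying material must go first. In both examples, what you find depends on how you collect.

**Exercise**

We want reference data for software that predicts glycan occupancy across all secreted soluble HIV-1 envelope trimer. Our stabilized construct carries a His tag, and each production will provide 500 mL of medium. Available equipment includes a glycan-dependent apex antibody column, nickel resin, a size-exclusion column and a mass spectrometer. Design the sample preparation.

**Solution**

One available method recognizes the very kind of feature being counted, and such a method tends to enrich what it recognizes. The antibody resembles a single sorbent or a single digest pool, with unbound trimers as the uncollected remainder. Its eluate could understate vacancy, making correct software predictions look wrong.

What could not be guessed is the reach of the effect. On limited evidence, occupancy can read about 20 percentage points or more too high, even at sites distant from the epitope.

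Therefore, capture the protein on nickel resin. Remove monomers and dimers by size exclusion, and check the trimer on a native gel. Do this for at least two independent productions, purifying a portion of each with the antibody for comparison. At every site, calculate glycosylated signal over glycosylated plus unglycosylated signal, and enter the tag-purified values as the reference.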